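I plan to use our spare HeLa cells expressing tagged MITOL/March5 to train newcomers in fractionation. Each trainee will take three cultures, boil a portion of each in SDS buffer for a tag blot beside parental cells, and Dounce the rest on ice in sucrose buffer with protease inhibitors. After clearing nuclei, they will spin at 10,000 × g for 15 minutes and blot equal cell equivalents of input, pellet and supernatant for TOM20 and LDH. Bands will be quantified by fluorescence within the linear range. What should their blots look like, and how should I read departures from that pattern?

TOM20 should appear near 16 kDa in the input and pellet, with little in the supernatant, while LDH, near 36 kDa, should appear in the input and supernatant, with only a trace in the pellet. With equal cell equivalents, pellet plus supernatant should roughly equal the post-nuclear input for each marker. The tag blot should show MITOL near 31 kDa plus the tag, and any band shared with parental cells is background.

Extra MITOL could alter mitochondrial shape or outer membrane protein turnover, so these cells may not match parental cells in TOM20 abundance. That hardly matters here, because each fraction is compared with its own culture's input. Boiling could aggregate a membrane protein like MITOL and weaken the tag band, but that portion is separate from the fractionation. The pellet and supernatant lanes will differ in total protein, as they should, so normalizing them to a total protein stain would distort the result.

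Douncing is the likeliest source of variation. Unbroken cells leave with the nuclei, so gentle strokes should give weak post-nuclear signals for both markers, although the split may still look clean. Substantial TOM20 in the supernatant suggests a disturbed pellet or, less probably, fragmentation from harsh strokes. LDH in the pellet suggests leftover supernatant or intact cells carried past the clearing spin. Fractions that fall short of the input point to loss or uneven transfer, unless the input was taken before clearing, when a shortfall is expected. Even a perfect pattern shows only separation from cytosol, since these markers cannot establish that mitochondria are intact or free of other organelles.

I am fairly confident the exercise will work, and I will run it as written. I will read a departure in one culture as a probable handling slip, and the same departure in all three as a reason to discuss that trainee's technique.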